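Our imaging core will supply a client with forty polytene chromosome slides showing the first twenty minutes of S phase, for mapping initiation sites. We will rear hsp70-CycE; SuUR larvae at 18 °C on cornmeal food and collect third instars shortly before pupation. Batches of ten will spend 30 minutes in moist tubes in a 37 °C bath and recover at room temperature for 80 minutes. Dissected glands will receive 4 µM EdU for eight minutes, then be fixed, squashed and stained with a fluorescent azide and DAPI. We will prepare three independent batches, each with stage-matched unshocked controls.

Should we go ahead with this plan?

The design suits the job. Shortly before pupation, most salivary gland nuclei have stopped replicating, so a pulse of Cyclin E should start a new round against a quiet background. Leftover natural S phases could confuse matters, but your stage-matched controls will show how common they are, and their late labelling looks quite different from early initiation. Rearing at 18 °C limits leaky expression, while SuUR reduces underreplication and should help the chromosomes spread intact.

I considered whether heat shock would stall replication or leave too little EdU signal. For a twenty-minute window, though, the question is whether all nuclei recover at the same pace. The heat that induces Cyclin E also shuts down ordinary transcription, so uneven recovery could scatter entry into S phase. Your unshocked controls would not prevent that.

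The temperature at which this becomes troublesome was found experimentally and cannot be calculated. After 37 °C, entry tends to be late and ragged, with few reliably early nuclei. Waiting longer gives complete labelling but mixed stages. After 35 °C, nuclei tend to enter within about twenty minutes of each other, possibly because transcription resumes sooner.

I would therefore change the pulse to 30 minutes at 35 °C. The evidence is qualitative, so first sample your stock every ten minutes from 60 to 100 minutes of recovery. Choose the earliest time when nearly all nuclei show discrete label in decondensed regions with compact bands unlabelled, probably between 70 and 90 minutes, and make the forty slides then.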